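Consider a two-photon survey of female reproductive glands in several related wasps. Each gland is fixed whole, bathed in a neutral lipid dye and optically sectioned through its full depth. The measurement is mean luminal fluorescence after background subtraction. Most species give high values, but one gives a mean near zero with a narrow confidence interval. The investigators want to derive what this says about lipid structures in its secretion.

The sections are optical, so the dye still had to cross an unbroken wall. As a simple model, write the signal as S = k × A × L. Here L is the amount of neutral lipid in luminal structures, A is dye access from 0 to 1, and k is labeling and detection efficiency.

A zero can arise from any factor. Bright relatives validate reagents and optics, but A can differ between species. Replication narrows the interval around the product without separating its factors. Thus L is unknown.

Each remaining step follows from this:

1. Bring A toward 1 by puncturing glands, restaining and imaging near the hole.
2. Preserve L by avoiding detergents and confirming that contents remain. Puncture a positive species to check that structures survive.
3. Guard against a dye-specific failure in k by repeating with a chemically different dye.
4. Look independently of staining with differential interference contrast, which reveals globules but cannot identify lipid.

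Structures that stain for neutral lipid establish presence. Two negative dyes on exposed contents, with no comparable globules, support "no detectable neutral lipid structures." Conflicts leave the state unknown.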